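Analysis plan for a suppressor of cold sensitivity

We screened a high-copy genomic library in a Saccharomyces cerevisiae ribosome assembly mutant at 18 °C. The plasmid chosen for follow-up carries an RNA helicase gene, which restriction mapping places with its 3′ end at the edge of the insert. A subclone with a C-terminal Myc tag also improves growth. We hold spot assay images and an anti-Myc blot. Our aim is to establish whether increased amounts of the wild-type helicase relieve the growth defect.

The gene's 3′ end abuts the vector, so its stop codon may have been lost during library construction. The helicase would then carry a vector-encoded extension. Because Myc also extends the C terminus, the subclone could repeat an effect of terminal alteration, and neither our blot nor an empty vector control would reveal it.

We will first define the library allele. Both junctions will be sequenced, the native initiation and termination codons checked, and any continuing frame translated to its first stop. We will record every residue lost or gained and classify any difference as a mutation.

The primary outcome will be rescue by the intact, untagged helicase. Its gene will be cloned from wild-type genomic DNA into the library backbone, retaining its promoter and 3′ UTR. Each 18 °C plate will carry this construct, the original isolate, the Myc subclone, and empty backbone, so that differences in medium cannot confound the comparison. We will accept dosage suppression only if the untagged gene performs comparably to the isolate. Pending that result, we will describe only the Myc construct as sufficient.

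Should the untagged gene fail, we will retain the candidate and make a fresh copy of the library allele and a full-length helicase with an unrelated extension. Promoter and 3′ UTR will match throughout. If both suppress, we will infer dependence on an altered terminus without a requirement for one specific extension. If only the copied allele suppresses, its truncation and added residues will be assayed individually. If that allele is inactive, we will reexamine the rest of the fragment and the regulatory DNA it omits.

To assess catalysis, we will introduce established ATPase-inactivating substitutions into both the isolate and a subclone that suppresses. Loss of rescue will count as a requirement for activity only if protein levels are maintained.

Our report will specify the suppressing allele. Precedent is too slight to predict the outcome, and these growth assays will not distinguish changes in stability, regulation, or binding.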